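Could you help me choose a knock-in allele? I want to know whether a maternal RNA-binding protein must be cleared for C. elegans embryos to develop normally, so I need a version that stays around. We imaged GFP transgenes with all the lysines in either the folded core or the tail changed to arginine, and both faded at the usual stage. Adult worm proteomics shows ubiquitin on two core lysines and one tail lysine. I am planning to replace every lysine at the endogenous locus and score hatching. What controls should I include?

The fluorescence in these embryos reflects how much protein was supplied and everything that has removed it since. It does not reveal the route of removal. Your core mutant might have escaped normal clearance through one substitution, yet been lost because the others disturbed the protein. A lysine-free allele could do the same. Normal hatching would then say nothing about persistence, and dead embryos might simply lack functional protein.

Find a minimally altered, persistent variant before editing the locus.

1. Make each of the three ubiquitinated lysines a single arginine mutant, and also make the triple. Adult data are a reasonable guide. Including the two core sites despite the negative core construct is the most important decision here.
2. Use conditional expression where practical, since a stabilized maternal protein could prevent you from recovering lines.
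3. Compare all variants, including your existing ones, with wild type in oocytes before clearance and in any cells that normally retain the protein. Disappearance means little if a variant starts faint. Ordinary brightness still leaves masking possible.
4. For each independent line, score the proportion of cells retaining GFP at a fixed embryonic stage. Look for agreement among lines.
5. If the triple persists, compare the likeliest single with the remaining pair. If no single persists, test pairs for redundancy, then extend to conserved, exposed lysines if needed.
6. Confirm normal localization and knock in the smallest change that works. Verify persistence at the endogenous locus, then score hatching in independent edits alongside an identically tagged wild type. Check that the protein still performs its earlier job.

This kind of cancellation has thin support so far, and its cause and frequency are unsettled, so your site may lie outside the core. The singles will test that directly. You can use a persistent allele without proving that the residue accepts ubiquitin in embryos, but that claim would need biochemical evidence.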